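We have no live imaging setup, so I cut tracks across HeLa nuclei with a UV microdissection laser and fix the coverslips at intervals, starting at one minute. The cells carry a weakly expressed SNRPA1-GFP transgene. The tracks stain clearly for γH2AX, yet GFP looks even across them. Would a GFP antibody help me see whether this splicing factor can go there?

An antibody would brighten track and surroundings alike. Your contrast may be low because splicing ties up most of the protein, leaving little to travel.

Try increasing that available share. Give separate coverslips an hour of vehicle, 50 μM DRB or 100 nM spliceostatin A, and transfect another to roughly triple expression. Fix early, since recruitment is brief, and compare background-subtracted track-to-nucleus ratios.

Tracks appearing with both inhibitors and extra protein would suggest that supply was limiting. That remains a hypothesis in HeLa, and would not demonstrate accumulation in unperturbed cells.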